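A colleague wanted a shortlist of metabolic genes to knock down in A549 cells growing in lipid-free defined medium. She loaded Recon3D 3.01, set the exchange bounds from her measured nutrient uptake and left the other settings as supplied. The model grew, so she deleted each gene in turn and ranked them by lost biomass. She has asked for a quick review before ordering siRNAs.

The settings left as supplied include a triglyceride sink that can run as a source. Her simulated cells therefore have fat available, which can make genes for fatty acid synthesis or energy metabolism look dispensable. The order should wait.

Closing sinks and demands is necessary, but it will leave no growth to rank. This version cannot make Rtotal, Rtotal2 or Rtotal3, the generic chains in its phospholipids, and the sink was covering for that. She should also create a reversible cytosolic reaction turning one each of stearoyl-, oleoyl-, palmitoyl- and octadecadienoyl-CoA into four Rtotal-CoA, plus reversible conversions from Rtotal-CoA to Rtotal2-CoA and Rtotal3-CoA.

Before repeating the deletions, she should show with temporary demands that all four donors are obtainable, remembering that human cells cannot produce linoleate. Phospholipids and growth should recover, and a model denied all uptake should generate no ATP or carbon.

Lipid hits will still need caution. The equal mixture is an assumption and makes every donor obligatory, so she should see whether those hits survive other CoA-balanced mixtures and confirm them in cells.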